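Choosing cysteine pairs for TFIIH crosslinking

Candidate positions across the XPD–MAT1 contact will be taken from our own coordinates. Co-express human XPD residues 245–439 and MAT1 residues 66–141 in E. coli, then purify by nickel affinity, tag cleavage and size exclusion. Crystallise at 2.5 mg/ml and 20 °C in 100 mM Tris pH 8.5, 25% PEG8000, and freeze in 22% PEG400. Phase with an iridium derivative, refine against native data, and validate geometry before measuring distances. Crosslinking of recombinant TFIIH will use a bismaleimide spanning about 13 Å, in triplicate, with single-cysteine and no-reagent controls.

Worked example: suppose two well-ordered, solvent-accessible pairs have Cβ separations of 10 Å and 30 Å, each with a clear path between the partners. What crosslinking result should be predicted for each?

Let's start with reach. The reagent spans about 13 Å between sulfurs, and each sulfur sits about 1.8 Å from its Cβ, so we can bridge Cβ separations up to roughly 17 Å. A flexible linker covers 10 Å comfortably, whereas 30 Å needs about 13 Å of extra movement.

Could our isolated, crystal-packed fragments sit differently from those in intact TFIIH? To reverse either prediction, we would need a shift of roughly 7 to 13 Å, meaning a substantially different interface. These fragments are the XPD Arch domain and its helical MAT1 partner, and co-purification through size exclusion would show that they associate before any lattice forms. Packing might move loops or side chains by an ångström or two, but wholesale rearrangement of well-ordered positions is unlikely.

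Native cysteines in TFIIH could also give crosslinks, but our single-cysteine controls would reveal bands that do not require both engineered sites.

So we predict that the 10 Å pair gives a clear XPD–MAT1 crosslinked band, dependent on reagent and both cysteines. Conversion will probably be incomplete, because some molecules acquire a separate reagent on each thiol. The 30 Å pair should give little or no crosslink above the controls.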